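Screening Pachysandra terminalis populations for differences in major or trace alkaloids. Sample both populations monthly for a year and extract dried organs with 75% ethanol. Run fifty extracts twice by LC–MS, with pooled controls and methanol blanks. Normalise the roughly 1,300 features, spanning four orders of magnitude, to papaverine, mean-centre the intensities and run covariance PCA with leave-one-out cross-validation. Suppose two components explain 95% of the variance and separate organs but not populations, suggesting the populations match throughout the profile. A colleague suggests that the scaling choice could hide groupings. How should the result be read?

I start with what this PCA gives weight to. Dividing by papaverine corrects each run's overall response, and mean-centring removes each feature's average, but neither evens out the spread between features. With similar relative variation, a peak a hundred times smaller contributes ten thousand times less variance. Across four orders of magnitude, the gap is roughly a hundred million.

Could that really hide a population difference? A trace alkaloid at a thousandth of the largest peak could differ tenfold between populations and still contribute far less variance than a 20% fluctuation in that large peak. So the 95% probably describes a handful of abundant ions that differ between organs. Pooled controls, blanks and cross-validation can all look good, because that dominant pattern is real and reproducible.

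I also wonder whether organ differences would mask populations even after rescaling. They easily could, since PCA follows the largest variation, and a modest population effect may sit in later components.

I would therefore side with the colleague. The result shows that organ dominates variation among the most intense features, but it cannot show that the populations match throughout, and the trace alkaloids are effectively untested. I would remove features that appear in blanks or reproduce poorly in pooled controls, log-transform or autoscale the rest, and repeat the PCA within each organ. Pareto scaling would only partly correct this range. I would then compare populations feature by feature, accounting for organ and month. Whether they actually differ remains open until that reanalysis.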